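A hurried chemist can mistake crystals for liquid droplets. Drug particles separating from solution may be round and share a Raman spectral band with the melted drug, yet belong to an unfamiliar crystal form with that same band. It takes the whole spectrum and a test of crystalline order to tell.

An immunologist can misread a blot in much the same way. Macrophage-like cells infected with mycobacteria can cut the protein gasdermin D into two similarly sized pieces, only one matching the known pore-forming fragment. Measured together, they overstate activation. Each observer has trusted a marker that belongs to more than one thing.

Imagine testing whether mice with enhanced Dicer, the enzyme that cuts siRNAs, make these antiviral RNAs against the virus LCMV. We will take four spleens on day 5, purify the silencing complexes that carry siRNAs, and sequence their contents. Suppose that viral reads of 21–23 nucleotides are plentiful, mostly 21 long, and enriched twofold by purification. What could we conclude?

Once again a marker is standing in for an identity, and all who share it will be counted together. The length window corresponds to the spectral or protein band, and attributing everything inside it to Dicer could invent an antiviral response.

Infected spleen contains abundant RNAs from viral 5′ ends, distinguished by an initial G absent from the template. They appear largely Dicer-independent, and spill from a 20-nucleotide peak into the window. Purification enriches the main species about twofold, so our supposed result would establish only siRNA-sized RNA.

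To go further, examine reads of 18–32 nucleotides with an aligner that can set aside, or soft-clip, up to three unmatched end bases, while still counting them toward length. Put terminal reads with the added G in their own tally. Preserve the other terminal reads, since likely siRNAs concentrate there as well. Report both counts, and withhold the name siRNA unless the remainder peaks near 22 nucleotides on both strands.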